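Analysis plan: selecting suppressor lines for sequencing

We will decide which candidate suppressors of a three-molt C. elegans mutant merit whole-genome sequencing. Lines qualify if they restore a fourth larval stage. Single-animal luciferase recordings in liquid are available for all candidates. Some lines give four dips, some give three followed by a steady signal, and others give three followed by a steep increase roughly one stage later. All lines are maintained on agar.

Lines with an increase replacing the fourth dip will not be rejected as bursting, because failed pharyngeal shedding could conceal a restored molt. We will rerun them, stop after the increase, and examine the heads and vulvas of trace-matched animals, including normally dipping siblings where available, by differential interference contrast. Specimens must come from assay wells, since agar can hide the defect. The signature has anatomical support in only one genotype, so each line requires confirmation. Cuticle attached through the mouth plug will count as a defective fourth molt, qualifying the line as a partial suppressor.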